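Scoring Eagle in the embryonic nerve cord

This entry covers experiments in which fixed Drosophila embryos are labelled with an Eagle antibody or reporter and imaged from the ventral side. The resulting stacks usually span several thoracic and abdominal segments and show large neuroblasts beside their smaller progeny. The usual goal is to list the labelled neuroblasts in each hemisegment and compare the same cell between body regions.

1. Include Msh in the stain, and define NB3-3 as the Eagle-positive neuroblast lacking both Msh and Engrailed. Position alone fails because a different Eagle-positive cell fills its expected thoracic slot.
2. Enter that Msh-positive cell, immediately medial to thoracic NB3-3, as NB3-4. Write down its markers too, because the name is provisional and varies between maps.
3. Assign the others to complete the inventory. NB2-4 is Msh-positive and anterolateral to NB3-3, while NB6-4 and NB7-3 are posterior and Engrailed-positive.
4. Expect five cells per thoracic hemisegment and four per abdominal one, including the abdominal NB6-4 glioblast. Check Deadpan before rejecting any as progeny, since trimming to four discards a true thoracic neuroblast.
5. Verify that the same embryo's abdomen lacks the medial cell with both Eagle and Msh, as this controls your scoring.
6. Apply these numbers only to wild-type stage 12 embryos, outside gnathal and terminal segments. Later cell death and Hox mutations change the array.
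7. Log how often you resolve all five by hand, because the evidence comes from one study and the detection rate is unknown.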